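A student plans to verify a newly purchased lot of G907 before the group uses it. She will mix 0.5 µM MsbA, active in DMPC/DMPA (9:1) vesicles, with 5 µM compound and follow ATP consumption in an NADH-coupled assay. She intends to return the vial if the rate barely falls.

**1. Could good G907 fail her test?**

Yes. Her tenfold excess inhibits in POPE/POPG (4:1), but these vesicles require about 300-fold for substantial inhibition, despite supporting activity.

**2. What is a fairer test?**

She should compare both lipid mixtures at 0, 5, 50 and 150 µM G907, with equal solvent, lipid-to-protein ratio, temperature and preincubation.

**3. How should she decide?**

Failure in both warrants checking the vial and the assay. If POPE/POPG responds at 5 µM while her vesicles need far more, she should keep the lot and use POPE/POPG for inhibition experiments.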